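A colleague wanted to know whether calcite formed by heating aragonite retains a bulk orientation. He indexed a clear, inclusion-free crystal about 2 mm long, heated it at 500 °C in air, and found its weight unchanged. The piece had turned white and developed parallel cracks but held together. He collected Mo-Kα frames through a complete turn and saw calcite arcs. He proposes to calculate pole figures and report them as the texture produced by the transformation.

The unchanged weight is the telling detail. Aragonite and calcite are both anhydrous calcium carbonate, so this conversion releases no water, and the crystal had no inclusions to supply any. A similarly sized gypsum crystal would be a concern, because its liberated water apparently collects internally and replaces oriented material with a random precipitate. That case calls for heating micrometre grains and examining them by electron diffraction. Here there is no internal solvent, and measuring the whole piece is appropriate.

He should finish the analysis in the ordinary way.

1. Integrate the frames into a powder pattern and index every peak. Check for residual aragonite, so that surviving parent reflections are not mistaken for aligned product.

2. Confirm that the specimen stayed centred throughout the turn. Mask the beamstop and any shadow from the mount.

3. Choose several well-separated calcite reflections. Extract intensity around each ring at every rotation angle, subtract the background, and correct for absorption and illuminated volume.

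4. Calculate the pole figures and normalize them to multiples of a random distribution. Mark any unmeasured regions. Values close to one everywhere mean little texture, whereas maxima that agree across reflections mean preferred orientation.

5. Bring the original aragonite axes into the same reference frame, using the preserved faces if the piece was remounted. Compare them with the calcite maxima, allowing for multiple orientation variants.

6. Report the positions and widths of the maxima, along with the specimen dimensions and heating schedule. Cracking can broaden the distribution, so the widths describe the piece as it now stands. A second crystal will show how reproducible they are.

The arcs already suggest preferred orientation, and the pole figures will quantify it. His proposal can go ahead with the data he has.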